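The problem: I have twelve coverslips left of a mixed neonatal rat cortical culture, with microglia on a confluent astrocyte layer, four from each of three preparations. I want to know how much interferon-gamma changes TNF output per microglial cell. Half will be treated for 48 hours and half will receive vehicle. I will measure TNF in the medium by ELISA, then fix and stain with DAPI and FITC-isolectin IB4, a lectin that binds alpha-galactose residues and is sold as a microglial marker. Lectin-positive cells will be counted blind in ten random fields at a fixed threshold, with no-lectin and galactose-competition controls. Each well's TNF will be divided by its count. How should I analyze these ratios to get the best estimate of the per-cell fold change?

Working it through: The natural analysis is a comparison of log ratios within each preparation. Its value depends on the denominator meaning the same thing in both arms.

Proliferation or cell loss is the reason for counting, although an endpoint count only approximates the population present over 48 hours. Field sampling adds noise, but random, blind selection should prevent systematic bias. Astrocytes may contribute TNF, yet microglia are generally the dominant source in these cultures, so that is a limit on wording more than a reason to redesign.

The untested assumption is that interferon-gamma leaves lectin detectability unchanged. IB4 reports a surface sugar, and it is known that microglial labeling varies with activation state. Two days of cytokine exposure is ample time to alter glycosylation and cell shape. If dim resting cells cross the fixed threshold after treatment, the count rises without any new cells and the fold change is underestimated. If labeling falls, it is overestimated. Detecting 60% of microglia in vehicle and 90% after treatment would turn a true threefold effect into a twofold one.

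The no-lectin and galactose controls establish binding specificity, but cannot reveal missed microglia. DAPI cannot supply the count either, because astrocytes contribute so many nuclei. Cultured neonatal microglia are often already strongly labeled, so both arms may sit safely above threshold. That is quite possible, but a treatment-dependent bias is credible enough that the last twelve coverslips should not depend on it, and no statistical model could remove it afterward.

The same coverslips should therefore be co-stained for the nuclear myeloid marker PU.1 in a separate channel, with PU.1-positive nuclei as the denominator. The IB4-positive fraction in each arm will show whether the lectin count would have served.

With two treated and two vehicle coverslips per preparation, average the log of TNF per cell within each arm and subtract vehicle from treated. Exponentiate the mean of the three differences, using a t interval with two degrees of freedom. Report that geometric mean fold change alongside all three preparation values, expecting a wide interval.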